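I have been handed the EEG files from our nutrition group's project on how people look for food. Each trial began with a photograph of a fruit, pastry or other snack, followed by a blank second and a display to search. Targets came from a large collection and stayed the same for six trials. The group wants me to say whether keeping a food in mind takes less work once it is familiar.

I should establish the late wave's sign and scalp distribution before giving it a name. Because these cues are photographs, I expect a frontocentral negative slow wave that subsides over repeats. Scoring the resulting rise as a late positive component would have me claiming that familiar snacks take more work.

I will reference to averaged mastoids, subtract the 200 ms before the cue, and merge all repeats to view Fz, Cz, Pz and a 475–700 ms map. If the negativity is there, each person's score will be the signed Cz mean in that interval, per presentation. I will run a Greenhouse–Geisser-corrected ANOVA, leaving presentations one and two unpooled. A positive later-minus-first difference will mean the wave got smaller.

Novelty and familiarity could muddy this, so the N2 (200–250 ms) and N400 (350–450 ms) get separate columns.

The evidence behind my expectation is slim, and this wave is no pure gauge of work. Before answering the group, I want to see whether responses speed up and contralateral delay activity, a working-memory marker, falls.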